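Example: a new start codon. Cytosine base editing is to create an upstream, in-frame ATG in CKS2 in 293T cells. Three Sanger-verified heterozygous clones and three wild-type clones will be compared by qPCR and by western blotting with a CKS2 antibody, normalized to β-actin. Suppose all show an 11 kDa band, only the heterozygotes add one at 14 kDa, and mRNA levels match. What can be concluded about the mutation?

Start with what the edit predicts. Ribosomes scanning from the 5′ end meet the new ATG first. If they initiate there, and no stop codon intervenes, they continue through the normal coding sequence and make CKS2 with an N-terminal extension. A shift of 3 kDa corresponds to roughly 25–30 extra residues, which can be compared with the position of the edit. Heterozygotes should keep the normal protein, made from the unedited allele and by any ribosomes that scan past the new start.

Could the bands be other proteins that the antibody happens to recognize? An unrelated protein should appear in wild-type and edited cells alike, since they share the same background. To explain the 14 kDa band, it would have to appear in all three edited clones, in none of the three controls, and at a size plausible for extended CKS2. That is a far-fetched coincidence when the edit predicts the band directly. A similarly sized protein, such as the close relative CKS1B, could contribute to the shared 11 kDa signal, but that would not create an extra band that follows the CKS2 genotype. Cross-reactivity therefore does not change the reading.

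The matching mRNA levels indicate that the edit has no detectable effect on total transcript abundance, as expected for a change in where translation begins. Agreement among three clones also makes a quirk of one clone unlikely.

The conclusion is that the mutation creates a functional upstream start codon. In 293T cells it is used to produce an N-terminally extended CKS2 of about 14 kDa, alongside the normal 11 kDa form, without a detectable change in CKS2 mRNA.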